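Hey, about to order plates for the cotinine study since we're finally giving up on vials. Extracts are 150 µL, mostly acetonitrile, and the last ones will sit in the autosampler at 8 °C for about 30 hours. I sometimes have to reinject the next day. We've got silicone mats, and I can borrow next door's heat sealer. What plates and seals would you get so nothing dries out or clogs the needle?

I'd get polypropylene 96-well plates with conical wells of about 300 to 450 µL and borrow the heat sealer. Use thin, pierceable foil rated for polypropylene and solvents. It holds acetonitrile better than silicone mats, especially pre-slit ones, and has no adhesive to gum up the needle.

Pierced foil doesn't close again, so reseal promptly after the run and refrigerate. Your earliest wells will sit open for about 30 hours, though, so for dependable reinjections, move 60 µL into a second sealed plate at the start.

Before ordering in bulk, check that your autosampler supports the plate and foil, and set the needle depth for the smaller volume. Seal a plate of your solvent and weigh it before and after 30 hours at 8 °C to confirm that the seal holds.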